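Skimming, I would have taken two good fits to mean two interchangeable answers. But in dim retinal images, fluorescence lifetimes come out longer when photons are summed over whole cells than over small pixel patches, possibly because sparse counts miss the slow end of the decay. Both versions pass their fit checks.

My chemistry reading had a similar twist. Rings in small excited hydrocarbons are classified by calculated magnetic shielding, and a popular method makes them look more antiaromatic than a fuller calculation does, even when its spin diagnostic looks fine. The reason is unknown.

I see no shared mechanism, only that a procedure's own checks can't say how far another procedure would move the answer.

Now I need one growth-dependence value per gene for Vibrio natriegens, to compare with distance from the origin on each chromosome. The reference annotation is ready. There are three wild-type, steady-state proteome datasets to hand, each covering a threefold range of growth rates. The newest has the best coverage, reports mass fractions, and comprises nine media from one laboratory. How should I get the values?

Picking a study would be like picking a fitting method, with small regression errors as my reassuring diagnostic. In E. coli, one study's slopes are unreliable even in sign, which could conceal or even invert a positional trend. For Vibrio that is only my suspicion, so I'll tabulate sign agreement and each dataset's own trend.

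The remedy differs, though. The microscopists can stick to one method, and the chemists have a fuller calculation. I have no reference study, and want an average over environments, so I'll combine them.

I'll divide mass fractions by molecular weight, renormalize, and fit ln(fraction) against growth rate in each dataset separately. Genes found in at least two get a mean slope weighted by inverse squared standard error. Finally, I'll redo everything on about 100 random subsets of conditions at several sizes. If the positional correlation hasn't levelled off, noise is probably still weakening it.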